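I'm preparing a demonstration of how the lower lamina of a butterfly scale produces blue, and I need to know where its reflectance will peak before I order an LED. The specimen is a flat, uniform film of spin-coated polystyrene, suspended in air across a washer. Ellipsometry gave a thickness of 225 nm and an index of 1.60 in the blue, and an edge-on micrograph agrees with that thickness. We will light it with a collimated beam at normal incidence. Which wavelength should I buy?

Real scale laminae tend to show peaks and troughs 40–80 nm redder than those calculated from sectioned thickness and an index of 1.56, as if they were 20–25 nm thicker. Tilt and metal coating do not account for this, and its cause is unknown. Findings differ among labs, so anyone measuring real scales should check it against their own paired sections and spectra.

Your specimen, however, is a flat, homogeneous polymer whose thickness and index have both been measured optically. An empirical correction for biological laminae has no place here, and the ordinary calculation is right.

1. Use λ = 2nd·cosθ/(m + ½) for the maxima, with n = 1.60, d = 225 nm and internal angle θ = 0.
2. Choose the visible order, m = 1, which gives 720/1.5 = 480 nm.
3. Leave out any averaging over angles, because your beam is collimated.

Order an LED near 480 nm, with no offset added. The peak will be broad, so a standard 470 nm part will also serve. One reflectance spectrum of the mounted film will confirm the choice.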